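In the bacterium Neisseria meningitidis, the enzyme PptA adds phosphorylcholine to the surface protein pilin when a single-base repeat in its gene is eight bases long, but adds none detectable when the repeat is eleven. Both lengths preserve the reading frame, so the usual rule of calling every in-frame length ON overcounts active isolates. Eleven-base isolates are a small minority.

Repeat length itself causes the difference. The likely explanation is that the one extra glycine disables the enzyme, although the longer repeat could instead reduce how much full-length enzyme is made.

The frame rule is still right for calling the frameshifted PptA lengths seven, nine and ten OFF, and for asking only whether the frame is intact. An allele identical to a proven active one, such as the eight-base form, can be called ON. Call eleven OFF in meningococcal PptA.

Whether other in-frame lengths, such as five or fourteen, lose activity isn't established. The same goes for PptA in other Neisseria species and for other enzymes with coding repeats. Check these cases as follows.

1. List the in-frame lengths in your collection. If all have proven activity, use the frame rule. Otherwise, set aside those already known to be OFF and test the unproven ones.
2. Assay the modification in a few independent isolates per untested length, alongside active and frameshifted controls. Resequence the repeat in the assayed cultures, because its length can change during growth.
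3. For antibody detection, blot denatured protein rather than intact colonies. Sugars on meningococcal pilin can weaken the colony signal. Denaturing removes this interference, although it no longer shows what is exposed on the cell surface.
4. Confirm that the molecule receiving the modification is present, since pilin, for example, can switch off independently.
5. Make calls only if the controls behave as expected. If the modification is consistently present, call that length ON. If it is consistently undetectable despite the recipient being present, call those isolates OFF, remembering that this alone does not show that length is responsible. If results are mixed, leave the length unresolved and inspect other genes in the pathway.

While assays are pending, the first thing to try is recording frame and function separately, with untested in-frame lengths marked "unresolved". Report the predicted active fraction as a range from A/N to (A + U)/N, where A counts ON isolates, U counts unresolved isolates and N is the total. If your conclusion holds across that range, proceed. If it does not, assay the commonest unresolved length first.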